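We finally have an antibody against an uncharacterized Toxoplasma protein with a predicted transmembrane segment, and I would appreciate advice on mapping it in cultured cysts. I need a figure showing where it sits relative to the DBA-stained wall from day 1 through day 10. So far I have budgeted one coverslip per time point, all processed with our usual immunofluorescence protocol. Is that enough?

Budget three per time point, because no one permeabilization both preserves mature membranes and opens young walls.

After 10 minutes in 4% paraformaldehyde and a 0.1 M glycine quench, your key coverslip gets just 10 minutes of 0.01% saponin. Everything afterward must be detergent-free. Carrying even that little saponin through staining can remove a protein such as GRA5 from older cysts while sparing younger ones, creating a convincing but false migration.

Expect that coverslip to lack DBA signal on days 1 to 3. The other two supply the wall. Block them for 30 minutes at room temperature, one with 0.01% saponin and one with 0.2% Triton X-100, and maintain each detergent throughout. Saponin shows the wall from day 2. Triton shows it on day 1, but can weaken even young rims.

Choose cysts in transmitted light, verify them with a bradyzoite marker, and report the proportion with peripheral staining separately for each treatment. Distrust any loss that the pulse does not reproduce. Your protein's sensitivity is unknown, so try both ends of the series first.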